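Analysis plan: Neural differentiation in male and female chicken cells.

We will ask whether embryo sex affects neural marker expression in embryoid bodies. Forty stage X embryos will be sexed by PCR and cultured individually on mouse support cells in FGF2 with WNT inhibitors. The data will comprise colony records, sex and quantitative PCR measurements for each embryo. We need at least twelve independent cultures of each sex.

**Sample size.** Only embryos that yield stem-like cultures enter the comparison. Expected cultures per sex equal 40 × 0.5 × derivation efficiency, so efficiency must exceed about 60%. Conventional primary mouse embryonic fibroblasts would leave around two per sex, because chicken cells largely differentiate on them in this medium, even with two WNT inhibitors. STO feeders should leave fifteen or more. We therefore specify STO throughout.

**Preparation.** STO will be grown in DMEM with 10% fetal bovine serum, exposed to 10 µg/mL mitomycin C for two hours, washed and frozen as one batch. Because the expected yield may not transfer to our breed, spare embryos will be used to check that batch and the inhibitor doses. Widespread differentiation will prompt a feeder review first.

**Culture.** Feeders will be thawed a day early into 24-well plates coated with 0.1% gelatin. Each well will receive one gently dispersed area pellucida, IWR-1, XAV-939 and 4 ng/mL FGF2, with medium renewed daily. We will avoid higher FGF2, which compromises passaging, and the mouse 2i inhibitors, which cost colonies. After two to three days, a five-to-seven-minute Accutase treatment will precede transfer to fresh STO in 12-well plates.

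**Eligibility.** For each sex, we will report embryos forming stem-like colonies over embryos seeded. Colonies must be flat and SSEA-1-positive, with large nuclei and prominent nucleoli. We will benchmark POUV, SOX2 and NANOG against fresh blastoderm, anticipating lower levels, and examine embryoid bodies for all three germ layers.

**Comparison.** Since cultures survive only several passages, all embryoid bodies will be made at the same early passage. Using chicken-specific primers, we will estimate the sex difference in normalized log expression and its 95% confidence interval, with the embryo as the unit. Conclusions will apply to short-term cultures and will not address germline competence.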